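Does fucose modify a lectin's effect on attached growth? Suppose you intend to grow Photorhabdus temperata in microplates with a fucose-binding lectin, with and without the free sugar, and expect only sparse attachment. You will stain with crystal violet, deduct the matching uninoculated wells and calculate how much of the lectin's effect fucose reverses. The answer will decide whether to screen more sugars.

First establish that there is a lectin effect to reverse. In the related weak biofilm former P. laumondii TT01, cultures given PLL lectins show no detectable difference from buffer controls, yet uninoculated medium with lectin holds more dye than the treated cultures. Deducting it produces negative biofilm. Dye might be sticking non-specifically to the plastic, with or without help from the protein, or sterile medium might leave the surface easier to stain than a culture does. Find out whether P. temperata is affected as follows.

1. Prepare cultures with buffer, lectin, fucose, and lectin plus fucose, keeping the added volumes equal.

2. Mirror all four conditions in sterile medium on the same plate. Give each of the eight groups at least three wells and identical incubation, washing and staining.

3. Set each raw sterile reading against its matching culture. This is the step that matters most. A sterile group that is clearly higher cannot represent the background in that culture. Deducting unequal, invalid blanks can create both an apparent inhibition and an apparent rescue by fucose.

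4. If any pair fails, use unsubtracted values throughout the comparison. Replacing negatives with zero does not repair them.

5. Calculate lectin culture minus buffer culture. Then calculate lectin-plus-fucose culture minus fucose-only culture. Test the difference between these two contrasts, for example as the interaction in a two-way analysis of variance. This offers a practical test of altered staining, without guaranteeing a truer measure of biomass.

6. Display the four sterile groups next to the cultures as interference controls. Describe indistinguishable cultures as showing no detectable change in staining, which with sparse attachment leaves room for a modest effect.

Go on to the wider sugar screen if fucose changes the lectin contrast in the cultures themselves. If the rescue appears only after deducting invalid blanks, put the screen on hold.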